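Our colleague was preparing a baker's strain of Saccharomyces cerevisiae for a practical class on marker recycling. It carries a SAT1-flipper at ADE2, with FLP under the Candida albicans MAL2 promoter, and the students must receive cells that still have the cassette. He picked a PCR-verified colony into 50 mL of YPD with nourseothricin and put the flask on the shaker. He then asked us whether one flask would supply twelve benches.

He should grow the class supply on agar. S. cerevisiae carrying this cassette grows poorly in nourseothricin broth, while drug-free broth risks accumulating cells that have already lost it through leaky FLP expression. He should streak on YPD plates with 10 or 75 µg/mL nourseothricin, checking that the parent is inhibited, and then make one selective patch per bench. After one to two days at 28–30 °C, students can scrape cells directly. The evidence comes from W303, so his flask may behave differently, but weak growth there would not discredit the clone.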